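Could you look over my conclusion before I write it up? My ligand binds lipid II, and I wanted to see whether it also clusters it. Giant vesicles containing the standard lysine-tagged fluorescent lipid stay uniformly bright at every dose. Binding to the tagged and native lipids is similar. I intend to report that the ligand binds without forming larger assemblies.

Hold that conclusion, because normal binding does not show that assembly survives tagging. If your ligand engages the stem peptide, the lysine dye could suppress every patch. Unless membrane data rule out that contact, repeat the imaging with about 0.4 mol% lipid II labelled at the distal tip of its isoprenyl chain, including untreated vesicles.

This precaution rests on a single ligand, so settle your own case without dye. Use atomic force microscopy to look for assemblies on bilayers containing 1 mol% native lipid II, compared with bilayers containing none.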